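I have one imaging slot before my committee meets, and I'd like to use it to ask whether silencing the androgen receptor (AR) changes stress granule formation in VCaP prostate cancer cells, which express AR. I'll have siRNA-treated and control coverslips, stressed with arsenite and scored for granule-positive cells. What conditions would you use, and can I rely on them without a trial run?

Use enzalutamide for 24 hours, starting at 10 µM, then 20 µM arsenite, fixing at 30, 60 and 75 minutes. You can rely on the design's logic: in LNCaP, AR siRNA causes an early lag that late fixation or arsenite above about 100 µM hides.

The doses and the lag aren't established in VCaP. Sensitization holds in LNCaP and V16-D, while the lag rests on one siRNA in LNCaP. So pilot the doses first, checking that only the combination induces granules in control cells, and bring an independent siRNA to your imaging slot.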